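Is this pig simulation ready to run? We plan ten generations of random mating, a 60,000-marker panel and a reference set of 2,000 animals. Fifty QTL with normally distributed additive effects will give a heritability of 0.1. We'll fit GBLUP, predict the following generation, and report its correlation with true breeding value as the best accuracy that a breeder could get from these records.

Before you submit the jobs, compare what your model assumes with what you are generating. It treats all predictors alike, but the outcome depends on very few. An even-handed estimator performs about the same whether the causes are concentrated or scattered, so it can leave room for a method that picks out the strong ones.

A locus contributes 2p(1−p)a² to the variance, where p is its allele frequency and a its effect. Both vary, so a handful of your 50 loci will probably dominate. GBLUP's equal prior variances make little use of this, and your "best accuracy" is liable to be too low.

Add a random forest. At about 50 QTL a tuned forest can outperform GBLUP with no dominance or epistasis at all, probably by splitting on markers near the largest loci. Having only 2,000 animals and a heritability of 0.1 helps its case. Reserve one replicate for tuning, run both models on about 20 others, and report the paired difference in accuracy with its standard error. Call the winner the best of those tested, since Bayesian variable selection can exploit sparsity too. Then repeat with 100 and 5,000 QTL, nesting the smaller sets within the larger. Expect the forest's lead to be gone by about 100, because it loses accuracy as loci are added and GBLUP hardly does.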